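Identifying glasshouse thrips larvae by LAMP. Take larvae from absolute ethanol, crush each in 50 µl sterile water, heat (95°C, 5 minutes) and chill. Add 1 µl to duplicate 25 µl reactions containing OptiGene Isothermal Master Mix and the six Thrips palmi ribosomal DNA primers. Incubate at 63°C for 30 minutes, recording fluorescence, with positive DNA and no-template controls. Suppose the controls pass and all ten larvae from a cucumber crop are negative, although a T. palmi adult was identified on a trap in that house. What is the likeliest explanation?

It helps to follow the target DNA from the larva to the reaction. In absolute ethanol the tissue is dehydrated and its nucleases are idle, so the DNA is well preserved. Crushing in water releases it and briefly lets those enzymes work, but five minutes at 95°C inactivates most of them and breaks open more cells. The DNA emerges somewhat fragmented and partly single-stranded, which is no obstacle to amplifying a target a few hundred bases long. Chilled and used promptly, it arrives at the primers in good condition.

Without purification, could too little of it arrive? Even a small larva has thousands of cells, each carrying many ribosomal repeats. As a rough estimate, that is at least hundreds of thousands of copies, so your one-fiftieth aliquot would hold thousands or more. Recovering only a tenth should still give a signal within 30 minutes. An uncrushed larva might occasionally fail, but ten in succession would be surprising.

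The polymerase also meets whatever travels with the DNA, and your positive control does not test for that inhibition. However, a larva weighs only tens of micrograms at most, so each reaction receives less than about a microgram of tissue, including any cucumber sap in the gut. Even a whole microlitre of ethanol carried into the crush would end up below 0.1% in the reaction. LAMP tolerates crude extracts well, and these amounts are far too small to be likely to silence every sample.

The likeliest explanation is that your ten larvae belong to other species, such as Frankliniella occidentalis or Thrips tabaci, both common on cucumber. The trapped adult may be a recent arrival or part of a small, patchy population. If T. palmi made up 10% of the larvae, ten random picks would miss it about 35% of the time. Report these larvae as negative, and sample more widely around that trap before judging whether T. palmi is breeding in the house.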